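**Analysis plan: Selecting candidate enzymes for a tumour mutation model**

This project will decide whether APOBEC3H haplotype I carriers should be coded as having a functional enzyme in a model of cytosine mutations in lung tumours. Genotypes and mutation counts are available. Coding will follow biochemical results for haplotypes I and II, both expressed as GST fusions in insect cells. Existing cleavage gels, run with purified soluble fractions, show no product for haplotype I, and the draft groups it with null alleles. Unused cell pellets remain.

**Evidence required.** The null coding is suspended until haplotype I has been assayed on freshly washed glutathione resin. Its insect-cell GST fusion can become undetectably active upon elution, so the existing gels cannot justify that label. Placing carriers of a working enzyme in the null group could hide an association with mutations.

**Preparation.** Both haplotypes and an E56A catalytic mutant will be captured and tested in the same session, because activity on resin declines at 4°C. Washes will use cold PBS with 250 mM NaCl, initially with 1% Triton X-100 and subsequently without. The resin will be brought, uneluted, to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.

**Measurement.** Starting conditions will be 18 µL of remixed slurry, dispensed at once through a wide-bore tip, and 2 µL of 1 µM fluorescent oligonucleotide with one cytosine following thymine. After two hours in suspension at 37°C, beads will be pelleted. Supernatants will undergo uracil DNA glycosylase treatment, alkaline cleavage and denaturing electrophoresis. The outcome is product/(product + remaining substrate), from background-subtracted intensities.

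**Validity.** E56A and glycosylase-free reactions must lack product, and a uracil oligonucleotide incubated with resin must be recovered and cleaved. Haplotypes will be compared at enzyme amounts matched on a stained gel. Weak signals will prompt repeats with more or fresher resin and a parallel RNase A condition.

**Decision rule.** Valid product on beads will place haplotype I in the functional category, whatever its eluate shows. It will retain a separate model term because it accumulates to roughly a tenth of the level of haplotype II in human cells.

**Limits.** Elution loss is unquantified and unexplained, so we will check it using matched bound and eluted protein from one batch. Bead results will supply no kinetic constants and cannot alone show that the enzyme mutates tumour DNA.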